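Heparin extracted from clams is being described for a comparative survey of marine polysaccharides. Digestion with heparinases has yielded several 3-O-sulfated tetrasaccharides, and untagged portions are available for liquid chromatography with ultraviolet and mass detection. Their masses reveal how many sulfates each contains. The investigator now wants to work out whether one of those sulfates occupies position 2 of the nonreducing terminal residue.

Heparinases cut by elimination, leaving a terminal double bond that absorbs near 232 nm. A 2-O-sulfate on this residue has three consequences.

It blocks Δ4,5-glycuronidase. However, 3-O-sulfated tetrasaccharides often resist anyway, so this implication cannot be reversed.

It is removable by Δ4,5 2-O-sulfatase. Therefore, apply that enzyme alone and seek a product with changed retention and an m/z decrease of 79.96 divided by the charge.

It lowers the absorption wavelength about 2 nm. Therefore, compare untagged spectra with standards of both types.

Assign the position when the last two tests agree.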